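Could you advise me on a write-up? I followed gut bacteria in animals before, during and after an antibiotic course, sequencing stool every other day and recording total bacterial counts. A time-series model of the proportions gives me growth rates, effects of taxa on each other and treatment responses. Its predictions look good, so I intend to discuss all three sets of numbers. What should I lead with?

Let your counts decide. Compute var(total/mean total) across all samples. If it approaches or exceeds 1, lead with treatment responses, discuss interactions cautiously and leave growth uninterpreted. Although load multiplies only interactions in log-ratio Lotka-Volterra equations, it is growth that can stop resembling estimates from absolute abundances, even when predictions are good. Interactions survive reasonably, and treatment responses survive best. Support for this cutoff is slim, so fit proportions and absolute abundances with ridge regression, express both against the same reference taxon, and correlate each set of coefficients separately.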